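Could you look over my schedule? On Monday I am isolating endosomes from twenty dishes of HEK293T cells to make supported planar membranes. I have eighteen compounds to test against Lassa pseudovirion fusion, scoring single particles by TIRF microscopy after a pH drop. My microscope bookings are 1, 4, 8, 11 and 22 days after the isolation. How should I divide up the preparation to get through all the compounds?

Refrigerate the whole preparation at 4 °C, and either move your last booking inside two weeks or isolate again for it. Expect fusion to drop by around a quarter over those two weeks, though that is only a rough guide.

Please don't put aliquots at −80 °C. Thawed endosomes can spread into irregular membranes where virus docks normally but never fuses, so you could lose the preparation and mistake the failure for inhibition. At each booking, make new membranes, confirm that they are smooth and support fusion, and judge compounds against that day's vehicle control.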